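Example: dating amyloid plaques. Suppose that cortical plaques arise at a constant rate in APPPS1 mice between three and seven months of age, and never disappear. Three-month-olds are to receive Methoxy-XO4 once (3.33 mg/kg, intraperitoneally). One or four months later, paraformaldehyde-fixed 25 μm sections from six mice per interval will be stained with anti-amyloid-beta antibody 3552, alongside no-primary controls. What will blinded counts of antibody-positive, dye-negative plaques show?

Injected Methoxy-XO4 enters the brain and binds existing fibrillar plaques, while free dye clears too quickly to label those formed weeks later. Loss of bound dye would make old plaques look new, but it persists in dense cores for months and survives fixation. Cores would have to fade below detection, so partial dimming matters little.

Sectioning can catch an old plaque's unlabelled outer growth while leaving its core in the next slice. This inflates counts somewhat, but cortical plaques here are small enough that most substantial profiles in 25 μm sections should include labelled material.

The antibody could also reveal diffuse deposits that never took up dye, which no-primary controls would not expose. However, APPPS1 plaques are predominantly compact from early on. Even an illustrative background equal to one month's production would only reduce a fourfold difference to 2.5-fold.

Antibody-positive, dye-negative plaques should therefore appear at both intervals and be clearly more numerous after four months. Constant formation predicts roughly four times as many, with background probably lowering the ratio somewhat. They should generally be smaller than the older plaques, which will show dye-positive cores surrounded by antibody-positive growth.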